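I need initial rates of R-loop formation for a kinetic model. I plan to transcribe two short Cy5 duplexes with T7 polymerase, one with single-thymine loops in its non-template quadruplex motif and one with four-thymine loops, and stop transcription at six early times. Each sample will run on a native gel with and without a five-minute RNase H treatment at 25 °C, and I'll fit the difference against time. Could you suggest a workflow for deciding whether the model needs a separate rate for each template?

Take the values for your fit from the undigested lanes, unless you've shown that digestion is complete. At each time, use

R-loop % = 100 × (faster band + slower band) / total lane DNA signal.

Your proposed treatment eliminates the slower R-loop, which contains a DNA:RNA hybrid quadruplex, but spares some of the faster one, whose quadruplex is all DNA. It spares more with one-thymine loops than with four. A slope fitted to the difference therefore mixes formation with digestibility, and could make equal rates look different or hide a real gap.

Before the time course, assign the bands for each template. Substitute 1 mM ITP plus 4 mM GMP for GTP, and neither R-loop will form. Substitute 1 mM 7-deaza-GTP plus 4 mM GMP, and only the slower will be suppressed. Alongside these, run untranscribed DNA cooled from 95 °C at 1 °C per minute in 100 mM KCl and 40% PEG-200. This marks the quadruplex alone, well below your two bands. Keep signal at that position, and any that persists with ITP, out of the numerator.

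Use the same pilot to test your RNase H, because resistance isn't consistent from lab to lab. At 2.5 U per 20 µL, incubate one aliquot for 5 minutes at 25 °C and another for 15 to 30 minutes at 37 °C, and compare them with an enzyme-free aliquot and the marker. The longer incubation can remove both bands, and a digest that does so on both templates makes subtraction valid.

For the time course, add about 0.08% SDS plus 10 mM EDTA just before loading. Without SDS, some faster species runs in extra upper bands and escapes your count. Excite Cy5 directly, calculate the percentages, and fit the early linear region in independent replicates. Give the templates separate rates if those slopes differ by more than their uncertainty.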